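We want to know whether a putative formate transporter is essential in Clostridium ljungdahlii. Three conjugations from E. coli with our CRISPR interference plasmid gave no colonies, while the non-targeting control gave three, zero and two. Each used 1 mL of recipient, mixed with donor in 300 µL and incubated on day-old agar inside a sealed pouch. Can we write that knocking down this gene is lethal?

You cannot yet, because your control barely transfers and sometimes fails too. Missing colonies become informative only when delivery is dependable. The first suspect is your damp mating surface, which probably denies the cells the close contact they need. Your small recipient harvest compounds the problem.

Prepare nonselective plates by leaving them inverted and unsealed for two days at 37 °C, then remove their oxygen. Use about fortyfold more recipient, meaning 40 mL at OD600 0.2–0.3, with washed donor from another 40 mL. Spread both together in only about 100 µL. Abandon the pouch and allow the film to dry entirely during 12–20 hours of anaerobic incubation at 37 °C. Select the recovered cells within low-melting agarose.

How much drying helps is uncertain across laboratories, so first confirm that the control now gives plentiful colonies. If it does not, examine the replicon. Then mate both constructs side by side in triplicate and compare transconjugants per recipient. A persistent deficit would suggest a harmful knockdown, which you should confirm with a second guide and inducible repression.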